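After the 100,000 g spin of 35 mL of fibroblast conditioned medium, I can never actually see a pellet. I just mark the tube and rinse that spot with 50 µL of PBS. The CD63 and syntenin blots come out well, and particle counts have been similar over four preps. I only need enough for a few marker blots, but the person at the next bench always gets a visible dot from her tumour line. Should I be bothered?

No, an invisible pellet is normal from 35 mL of fibroblast medium. That volume often yields only a few micrograms of vesicle protein, which forms a transparent film at most. Good CD63 and syntenin blots and consistent counts over four preps tell you that you are recovering material reproducibly, and you already have enough for the job.

Your neighbour's dot isn't a useful benchmark. Tumour lines often grow to higher densities and release more vesicles, and pellet size also reflects serum protein and debris, so a bigger pellet is not necessarily a better one.

I would keep your protocol, with a few habits that make working blind easier:

- Mark the outward-facing wall before spinning in a fixed-angle rotor. In a swinging bucket, the pellet will be at the centre of the bottom.
- Remove the supernatant promptly, because the pellet loosens on standing. Drain the tube briefly and wipe the upper walls so that leftover medium doesn't dilute your 50 µL.
- Leave the PBS on the spot for 15 to 30 minutes on ice, then pipette gently without frothing.
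- Store single-use aliquots in low-binding tubes at -80°C, since small preps suffer noticeably from adsorption and repeated thawing.
- Note the cell number at harvest so that you can compare yields per million cells.

If the blots are going into a paper, run cell lysate alongside and probe for calnexin, which should be absent or strongly depleted in the vesicles. It is also worth processing unconditioned medium once if it contains serum or supplements, as these contribute to particle counts.

Should you ever need a stronger signal, lyse the pellet directly in 20 to 30 µL of sample buffer, keeping it non-reducing for CD63, or pool two tubes. The time to investigate would be if counts and marker signals fell together from a similar number of cells.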